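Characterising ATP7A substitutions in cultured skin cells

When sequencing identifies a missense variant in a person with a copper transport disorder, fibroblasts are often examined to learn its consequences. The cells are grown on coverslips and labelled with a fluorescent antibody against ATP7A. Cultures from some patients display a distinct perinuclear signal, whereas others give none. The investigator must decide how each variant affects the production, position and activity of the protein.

An unstained cell may contain a normal quantity of ATP7A. Detection depends heavily on accumulation in the trans-Golgi network (TGN), as is evident from the fading of wild-type staining when copper drives the protein out. Microscopy alone consequently exaggerates protein loss. If the transcript is normal, consider defective localisation before degradation.

Begin with paired coverslips, one depleted of copper with bathocuproine disulphonate and one loaded with copper. Include a Golgi marker, healthy fibroblasts and ATP7A-deleted fibroblasts. Loss of a Golgi signal on loading denotes regulated trafficking, and persistence denotes trapping. Absence from both coverslips permits no classification yet.

The decisive second step is to examine all such unclassified cultures by Western blot, using the same controls. An undiminished band establishes that the protein is made but does not collect in the TGN.

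Third, investigate any diminished or undetectable band at the RNA level. Determine transcript abundance and sequence RT-PCR products that span the affected exon. Apparent missense changes sometimes disrupt splicing, even when abundance is unaffected.

Fourth, test for instability if protein is low and both RNA results are normal. Compare cells cultured at 30 °C and 37 °C on one membrane. Recovery at the lower temperature favours a folding defect.

Finally, assess activity by introducing the variant cDNA into Ccc2-deficient yeast. Check that the protein is expressed, then score growth with iron restricted. The assay omits splicing and so cannot demonstrate active protein in the patient.

Dispersed variants tend to retain activity and accompany milder disease, while trapped variants tend to be inactive and severe. These patterns, like the preference for dispersal over degradation, derive from limited material and cannot predict an individual's course or treatment response. The destination of dispersed protein requires confirmation by fractionation or surface labelling. The reasoning may not hold for truncating variants, overexpressed protein or more sensitive imaging.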